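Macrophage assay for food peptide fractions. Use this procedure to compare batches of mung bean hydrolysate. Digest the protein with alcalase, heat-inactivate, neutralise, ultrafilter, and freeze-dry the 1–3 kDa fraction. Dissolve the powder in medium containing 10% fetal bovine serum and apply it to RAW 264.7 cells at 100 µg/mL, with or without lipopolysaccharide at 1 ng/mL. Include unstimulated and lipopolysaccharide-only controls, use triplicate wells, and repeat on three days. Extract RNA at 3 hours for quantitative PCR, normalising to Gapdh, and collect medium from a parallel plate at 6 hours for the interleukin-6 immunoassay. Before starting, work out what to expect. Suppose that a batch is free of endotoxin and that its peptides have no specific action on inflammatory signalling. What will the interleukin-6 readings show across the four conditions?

Resting RAW 264.7 cells release very little interleukin-6. Lipopolysaccharide at 1 ng/mL, with serum supplying its binding protein, is enough to activate TLR4, and six hours allows the cytokine to accumulate to a readily measurable level. An endotoxin-free batch with no specific signalling activity has no means of starting or blocking that response.

The readings could still fall if the powder killed a substantial share of the cells, so consider the dose. At an average mass of about 2 kDa, 100 µg/mL is roughly 50 µM in total, divided among many different sequences. The medium already contains roughly 3–5 mg/mL of serum protein, so the addition is only a few percent of the protein present. Even if the powder were entirely salt left from neutralisation, it would add less than 2 mM sodium chloride to a medium containing over 100 mM. The alcalase has been heat-inactivated and, at about 27 kDa, is held back by the ultrafilter. Killing many cells within six hours would therefore require an unusually potent and abundant lytic peptide, which is not a reasonable expectation for a digest of food storage proteins. Toxicity should not affect the prediction, and the extra nutrition is equally negligible in complete medium.

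Absolute concentrations will vary with cell density and passage, so compare each condition with its own day's controls. The three-hour Il6 transcript measurements should follow the same pattern as the secreted protein.

Expect two low readings and two high ones. Unstimulated cells and cells given peptide alone will both be near or below the detection limit. Lipopolysaccharide alone will produce a clear rise, roughly in the hundreds of pg/mL or above, and lipopolysaccharide plus peptide will give the same level within replicate variation.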